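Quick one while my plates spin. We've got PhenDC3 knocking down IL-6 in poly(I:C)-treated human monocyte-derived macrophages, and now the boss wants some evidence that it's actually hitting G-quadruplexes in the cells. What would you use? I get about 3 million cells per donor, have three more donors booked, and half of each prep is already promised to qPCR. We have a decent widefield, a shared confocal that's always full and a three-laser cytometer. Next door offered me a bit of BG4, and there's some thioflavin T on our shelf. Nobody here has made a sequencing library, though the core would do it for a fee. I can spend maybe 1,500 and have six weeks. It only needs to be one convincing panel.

I'd use the BG4 for immunofluorescence on your widefield. More nuclear foci with PhenDC3 is the most widely accepted evidence you can get with those cells and that budget. Skip thioflavin T, whose largely nucleolar signal is hard to interpret.

Seed about 75,000 cells per well in eight-well coverslip-bottom slides. Run vehicle and PhenDC3, with and without poly(I:C), in duplicate at your IL-6 dose and timing. Add no-BG4, DNase I and pyridostatin (10 µM, 24 hours) wells, and you're still under a million cells per donor. Make the pair without poly(I:C) your main comparison, since LPS can prevent pyridostatin from raising BG4 signal in mouse macrophages. That may not apply to your system, but the stimulated pair will tell you.

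Fix in 4% PFA for 10 minutes, permeabilise in 0.5% Triton for 10, and treat with RNase A (100 µg/ml, an hour at 37 °C). Block, then apply BG4, rabbit anti-FLAG (about 1:800) and a far-red secondary (1:500) for an hour each. Include human Fc block, since macrophages bind the detection antibodies. Far-red avoids most of their autofluorescence.

Take z-stacks at 60x or above with fixed settings, and count foci automatically in at least 200 nuclei per condition. Your panel is representative images, including DNase, beside the three paired donor means.

Spend the first fortnight titrating BG4 (1:100 to 1:1,000) on HeLa or U2OS, with and without PhenDC3, so you don't lose a donor to optimisation. Non-dividing macrophages may shift less, so include a 24-hour treatment with the first donor. Add wells without RNase too, in case the response is in cytoplasmic RNA quadruplexes.

If that donor is flat even without poly(I:C) while the cell line responds, consider BG4 CUT&Tag on the remaining two. It needs only about 100,000 cells per reaction and resolves individual loci, but get the core's quote now, as it could take your whole budget. Flow is only worthwhile if the intensity shift proves large.

A positive panel supports quadruplex stabilisation in these cells, though it won't prove that this is why IL-6 falls.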